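A sham operation is meant to reproduce surgery without producing disease. In rat glaucoma research, that can mean laying a thread around the eye without cinching it. Yet pressure can climb weeks later, probably because the loop tightens, and the damaged shams make the real operation look milder.

Pharmacologists have shams too. PIR3.5 resembles the enzyme inhibitor IPA-3 but spares its target, so it should reveal incidental toxicity. In certain leukaemia cells it is the deadlier of the two, and nobody knows why. Thread and compound were each designed to lack one action, which did not make them harmless.

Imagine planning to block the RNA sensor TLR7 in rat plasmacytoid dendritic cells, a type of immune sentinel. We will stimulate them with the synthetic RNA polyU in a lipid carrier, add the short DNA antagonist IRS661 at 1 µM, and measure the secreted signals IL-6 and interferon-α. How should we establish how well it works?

This job also calls for an imitation, whose own actions would be counted in the result. The customary one, our counterpart of the thread, is a 15-nucleotide "inactive" DNA.

In mouse cells, limited evidence shows that 1 µM of it elicits both signals by itself. It also amplifies the IL-6 response to polyU, although the interferon response looks normal. Unlike the surgical sham, it therefore makes the treatment look too good. Whether rat cells react this way needs testing.

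Start instead with a shuffled IRS661 of identical length, composition and backbone, also at 1 µM. Compare it with solvent and antagonist in plain medium, with carrier alone, and with carrier plus polyU. Measure both signals everywhere. Replace a shuffle that stimulates, and if it inhibits, lower both DNA doses together and retest.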